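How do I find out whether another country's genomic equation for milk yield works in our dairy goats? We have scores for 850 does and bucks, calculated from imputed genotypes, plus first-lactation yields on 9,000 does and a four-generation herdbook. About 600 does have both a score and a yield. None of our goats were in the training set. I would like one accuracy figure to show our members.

Estimate the genetic correlation by bivariate REML, and let the score have a residual. Setting that to zero is tempting for a sum of marker effects, but imputation and herdbook mistakes can pull its estimated heritability down to around 0.4.

First fit score = mean + animal + residual with pedigree relationships. If heritability is clearly below one, audit parentage, sample labels and imputation.

Next add yield = fixed effects + animal + residual, including the ungenotyped does. Leave both the genetic and residual matrices unstructured and positive definite. Your 600 does with both observations are why the residual covariance belongs in the model. Start the score's residual at 5% or more of its variance. Accuracy is the genetic covariance divided by the product of the genetic standard deviations.

Treating noise as genetic should cost about 30% of the correlation when score heritability is 0.5, while ignoring positive residual covariance should inflate it. Those are theoretical expectations, so compare both fits yourself. Keep the free one unless the score's residual goes to zero.

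Show members the score's heritability too, with standard errors, which may be wide.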